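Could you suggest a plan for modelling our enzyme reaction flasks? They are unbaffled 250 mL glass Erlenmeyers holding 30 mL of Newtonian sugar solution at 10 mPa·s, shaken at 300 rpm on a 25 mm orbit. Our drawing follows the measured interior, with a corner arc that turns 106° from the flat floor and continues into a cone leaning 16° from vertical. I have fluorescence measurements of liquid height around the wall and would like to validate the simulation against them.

Your drawing is ready to mesh. Flask models get into trouble when the corner stops at 90° and meets the cone at an angle, which can lower the crest and tail by a centimetre or more and produce an artificial shoulder. Your 106° arc equals 90° plus the cone angle, so the join is already tangent and the ordinary procedure applies.

1. Mesh the existing shape with cells of about 140 µm at the wall. Select a volume-of-fluid solver and k-ω SST, and enter your solution's density and viscosity.

2. Apply gravity and a horizontal acceleration that rotates with the shaker. Its magnitude is (2πn)²d₀/2, or about 12.3 m/s² for n = 5 per second and d₀ = 0.025 m. Run until successive revolutions look alike.

3. Find the height at which liquid fraction passes 0.5, and plot it around the flask with zero angle along the centrifugal force. Do this at several distances between about 0.05 and 1 mm from the glass. This deserves most of your attention, because a viscous solution can leave a film several tenths of a millimetre thick. An almost horizontal curve means you are sampling that film. Step inward until the bulk shape stops changing.

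4. Overlay the fluorescence data and examine the advancing edge, the peak and the trailing edge in turn. Expect the peak to match or sit up to 3 mm low. With viscous liquid, the advancing edge may lag by around 15°. Allow most latitude at the trailing edge, where bulk and film merge.

5. Integrate viscous and turbulent dissipation and compare the sum with P = ρn³d⁴V^(1/3)(70/Re + 25Re^−0.6 + 1.5Re^−0.2). In SI units, ρ is density, d is maximum inner diameter, V is fill volume and Re = ρnd²/η for viscosity η.

Your settings lie within the validated range, provided the liquid stays in phase with the shaker, which your recordings can confirm. If these checks pass, go ahead and use the model.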